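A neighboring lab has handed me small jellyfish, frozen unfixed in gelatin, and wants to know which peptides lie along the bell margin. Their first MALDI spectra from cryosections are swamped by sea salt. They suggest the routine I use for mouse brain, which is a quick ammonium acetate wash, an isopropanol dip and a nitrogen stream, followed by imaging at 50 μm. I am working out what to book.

Tissue this watery may tear under capillary forces as the solvent evaporates, even slowly in a desiccator. I will book the critical point dryer and load sections still submerged in isopropanol. After flushing with liquid CO₂, I will keep them above 31 °C and 1200 psi for 4 min, then release the pressure gradually with the chamber warm, so that no meniscus crosses them. This rests on qualitative planarian evidence, so I will dry adjacent sections with nitrogen and compare cracking, peptide intensity and signal outside the tissue before committing.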